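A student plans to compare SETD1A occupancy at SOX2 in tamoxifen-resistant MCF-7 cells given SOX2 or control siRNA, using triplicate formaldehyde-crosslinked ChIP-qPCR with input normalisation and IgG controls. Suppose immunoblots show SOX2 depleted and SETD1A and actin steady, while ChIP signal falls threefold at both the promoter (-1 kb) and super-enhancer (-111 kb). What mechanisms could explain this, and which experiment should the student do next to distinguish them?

A threefold fall is about 1.6 qPCR cycles, well above typical technical scatter of roughly 0.2 to 0.3 cycles, provided the control signal clearly exceeds IgG. A smaller SETD1A pool could lower the signal without any change in recruitment, but under simple proportional binding it would have to shrink by about two thirds, and by more if the sites were near saturation. A blot might miss a change of roughly 20%, but hardly one that large. Steady SETD1A therefore points to reduced association with these sites.

Three mechanisms fit. SOX2 could recruit the SETD1A complex through protein contacts. It could instead keep the locus accessible and transcribed, with SETD1A following active polymerase. Finally, its loss could change cell state or deplete another recruiting factor. The two sites need not be independent, because looping across the 110 kb between them could let one binding event crosslink to both.

Timing limits what the knockdown can distinguish. Transcription factors typically exchange on DNA within seconds to minutes, accessibility can change within minutes to hours, and downstream protein levels shift over hours to days. An siRNA experiment lasting roughly two to three days allows all three mechanisms to finish. Acute SOX2 degradation would separate early from secondary effects, but it requires an engineered line and might still leave tethering and accessibility unresolved.

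The most useful next experiment is therefore reciprocal co-immunoprecipitation of endogenous SOX2 and SETD1A from uncrosslinked nuclear extracts, with IgG controls, with and without Benzonase to remove nucleic acid bridges. Association that survives digestion would support the leading hypothesis, recruitment by SOX2, although it would not prove direct contact. Association lost on digestion would favour shared occupancy of chromatin, while no association would leave indirect or transient recruitment open. A positive result should be followed by SOX2-then-SETD1A sequential ChIP at both sites to place the proteins together at this locus.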